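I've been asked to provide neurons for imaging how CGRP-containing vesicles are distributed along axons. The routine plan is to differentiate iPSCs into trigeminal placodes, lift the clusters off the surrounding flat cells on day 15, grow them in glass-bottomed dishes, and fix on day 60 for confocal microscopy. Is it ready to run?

One step separates young cells from their neighbours long before I examine them. Cells that are still settling on an identity can take cues from those around them, so tidying a culture may alter what grows in it.

My imaging needs the neurons to stay peptidergic, and isolated placodes don't. They lose CGRP, probably for want of an unidentified signal from the flat cells. I could end up with beautifully clear axons, nothing to count, and an antibody to blame unfairly.

So I'll change the plan and keep the flat cells, since replating them with the placodes preserves CGRP. On day 15 I'll take the entire culture to single cells with Accutase, then seed 200,000 total cells/cm² on Matrigel in maturation medium with 2 µM forskolin. To find the axons in those mixed dishes, I'll co-stain for a neuronal marker.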